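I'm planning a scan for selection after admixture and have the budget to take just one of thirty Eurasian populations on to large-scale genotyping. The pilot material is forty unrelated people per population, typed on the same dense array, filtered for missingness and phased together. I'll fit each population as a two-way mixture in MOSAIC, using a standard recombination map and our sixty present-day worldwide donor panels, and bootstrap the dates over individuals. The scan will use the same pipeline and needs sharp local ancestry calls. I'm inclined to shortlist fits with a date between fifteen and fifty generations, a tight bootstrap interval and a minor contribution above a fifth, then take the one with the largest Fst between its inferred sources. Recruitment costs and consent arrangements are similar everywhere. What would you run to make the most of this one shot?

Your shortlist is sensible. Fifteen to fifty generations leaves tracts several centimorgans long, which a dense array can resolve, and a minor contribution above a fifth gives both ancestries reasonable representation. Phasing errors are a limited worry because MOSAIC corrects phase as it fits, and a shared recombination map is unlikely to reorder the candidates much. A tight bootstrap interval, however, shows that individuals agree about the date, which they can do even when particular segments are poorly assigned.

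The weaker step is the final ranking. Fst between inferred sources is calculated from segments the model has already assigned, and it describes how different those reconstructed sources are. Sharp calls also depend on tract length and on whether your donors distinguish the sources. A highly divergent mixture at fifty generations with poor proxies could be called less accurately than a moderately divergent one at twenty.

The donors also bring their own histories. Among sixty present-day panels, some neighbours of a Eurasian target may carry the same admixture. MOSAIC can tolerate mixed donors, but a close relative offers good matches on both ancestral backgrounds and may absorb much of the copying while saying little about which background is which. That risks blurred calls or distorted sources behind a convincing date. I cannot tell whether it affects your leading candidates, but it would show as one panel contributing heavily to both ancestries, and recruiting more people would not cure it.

A shared neighbour is one instance of a wider question. Which panels, if any, actually tell the two sources apart? A panel equally related to both says little about a segment's origin, whether it is close to them or remote. If that describes all sixty, calls could be poor despite a large source Fst, and removing one panel would supply none of the missing information. The model's expected r-squared cannot settle this alone, since it assumes that the fit is right.

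For every shortlisted population, I would therefore tabulate Fst between each reconstructed source and each panel. Square the difference between the two values, divide by their mean and average over panels, which gives the contrast called Rst. Use it comparatively, with the same panels throughout, and take forward the population that combines strong contrast with high expected accuracy. Before paying for genotyping, inspect that population's copying matrix to confirm that one neighbour does not dominate both ancestries.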